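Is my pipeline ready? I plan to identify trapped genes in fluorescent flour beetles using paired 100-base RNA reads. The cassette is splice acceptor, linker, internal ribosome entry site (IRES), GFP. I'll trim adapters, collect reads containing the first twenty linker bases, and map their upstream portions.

Best answer: Your filter recognises a processed molecule by one small piece. Such detectors report other versions as missing. Some stains for animal actin, for example, barely show an archaeon's actin, probably because they bind that version poorly.

Here, transcripts without the linker would be discarded, so you'd lose genes while every surviving read seemed to confirm your design.

Traps can stay bright while a cryptic acceptor just before the reporter replaces the intended one, cutting out linker and IRES. That's documented for one mosquito construct, so in beetles it needs checking. Change your query to GFP's first coding bases, long enough to be absent from the genome. Search both strands and require a GFP mate. Then walk upstream until the cassette match stops, and map only what lies beyond that junction.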